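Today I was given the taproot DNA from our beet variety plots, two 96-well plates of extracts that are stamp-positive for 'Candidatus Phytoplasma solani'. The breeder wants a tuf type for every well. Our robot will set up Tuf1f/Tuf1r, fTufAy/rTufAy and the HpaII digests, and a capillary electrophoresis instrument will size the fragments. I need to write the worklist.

Automation leaves the primers unchanged, so I could still lose nearly half these wells. My worklist needs a branch: wherever the peak near 940 bp is tiny or missing, the source DNA goes into fusAF1/tufBR1, followed by semi-nested fusAF2/tufBR1. I expect that to retrieve most, though I will check on the first plate because it has not been widely tested.

Sharper sizing will not make HpaII distinguish tuf-d from tuf-b, either. I will split all products between HpaII at 37°C and TaiI at 65°C, with reference types for each primer system.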